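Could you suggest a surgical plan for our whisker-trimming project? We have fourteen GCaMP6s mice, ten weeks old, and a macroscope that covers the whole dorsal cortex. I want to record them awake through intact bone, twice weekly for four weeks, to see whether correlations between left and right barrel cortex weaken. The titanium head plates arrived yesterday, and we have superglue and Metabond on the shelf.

Keep those products outside the imaging area, and order NOA61, a UV-curing optical adhesive, for the window. Superglue and Metabond can lock in bubbles or develop drying marks after they become unworkable. Each blind spot then costs you the correlation with the opposite side too. NOA61 gives you time to fix flaws.

1. Attach the plate to clean, dry bone and allow ten minutes for drying.
2. Place a little NOA61 centrally, since flooding the well leaves an uneven surface.
3. Remove bubbles, lower a coverslip (10 mm wide, 0.15 mm thick), and top up through the side gaps.
4. Search under the microscope and remove all remaining air. This step matters most.
5. Cover the eyes and cure. Try two to five minutes at 310–330 nm, testing a spare drop beforehand and avoiding excess heating.
6. Cap the window, then cement around the plate.

Skip clearing agents. EDTA does not measurably reveal more vessels, and skulls treated with urea and detergent usually cloud within weeks.

Experience differs between labs, so plot obscured area divided by window area weekly in your first mice.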